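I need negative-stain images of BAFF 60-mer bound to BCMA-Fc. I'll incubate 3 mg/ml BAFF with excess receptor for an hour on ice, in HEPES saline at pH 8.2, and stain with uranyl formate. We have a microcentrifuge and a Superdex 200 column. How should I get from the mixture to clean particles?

Phosphate precipitating the stain is the usual fear, but you're using HEPES.

Think instead about what your cleanup will reject, because anything that sorts by solubility can carry off product with the rubbish. When lipid chemists wash fat away with hexane, some of their ceramides leave too. If your complex is insoluble when cold, loading only the supernatant would make a successful assembly look like a failure.

BAFF 60-mer with excess atacicept, another Fc-fusion receptor, precipitates almost completely on ice but redissolves into intact, coated particles at room temperature. The reason is unknown, so for BCMA-Fc this is only a suspicion. Chill an aliquot, then warm it. If it clouds and clears, spin the batch cold, keep the pellet, redissolve it at room temperature and run the column there too. Check the supernatant for BAFF before discarding it. Try dilution or a monovalent receptor only if warming fails.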